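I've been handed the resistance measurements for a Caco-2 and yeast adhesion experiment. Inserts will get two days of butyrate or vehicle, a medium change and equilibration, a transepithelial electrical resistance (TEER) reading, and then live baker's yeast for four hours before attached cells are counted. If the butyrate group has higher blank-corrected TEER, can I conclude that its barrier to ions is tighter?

Resistance and live yeast in one protocol make me pause. Added material can shift a signal just by being there, and the shift then passes for a specific response. Yeast lift Caco-2 TEER for about six hours, possibly by settling on it, even when junctions are opening. During that period I would need tracer flux to judge the barrier.

But the yeast have to be in the well to do that. Going through the order of work, I see that my reading comes before inoculation. Neither group will have met any yeast, and a later addition cannot change a number already recorded.

I'll use TEER as written, subtract the blank, multiply by membrane area and compare with vehicle. A reliably higher value will mean a tighter barrier to ions at the start of the adhesion assay.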